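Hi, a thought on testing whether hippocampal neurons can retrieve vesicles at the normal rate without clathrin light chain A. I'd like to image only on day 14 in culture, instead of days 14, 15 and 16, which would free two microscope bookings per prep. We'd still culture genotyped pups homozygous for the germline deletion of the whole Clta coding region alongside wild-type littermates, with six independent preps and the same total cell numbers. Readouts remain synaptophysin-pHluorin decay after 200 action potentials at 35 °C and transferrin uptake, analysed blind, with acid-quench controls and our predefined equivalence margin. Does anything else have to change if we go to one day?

Synaptophysin-pHluorin reports the loss of fluorescence as the probe returns to an acidic compartment, and you want that decay to mean vesicle retrieval. Between the two lies reacidification, which could differ between genotypes independently of internalisation. Your acid quench separates probe left on the surface from probe that is internalised but still bright, so that step is covered on whichever day you image. Transferrin uptake gives a separate view of receptor endocytosis.

The next step is from genotype to absence of light chain A. With an acute knockdown or an induced deletion, I would worry that protein was still lingering on day 14, and the later days might matter. Your pups are homozygous for a germline deletion of the entire coding region, so there is no pool waiting to decay and no remaining sequence to make a truncated product. Light chain B may compensate, but that would be an explanation for normal retrieval without A, and would leave the answer to your question intact.

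Then I ask what days 15 and 16 contribute. They sample the same cultures again, so they add no independent biological replicates. You keep six preps and the same number of cells, which should leave the precision of the equivalence comparison much the same. A poor imaging session would weigh more heavily on one prep, but its littermate controls share that session, and the six preps still sample variation between sessions.

Maturity is the remaining consideration. Hippocampal cultures normally have robust vesicle cycling by day 14, and both genotypes will be the same age. Your conclusion will apply to that age and to 200 action potentials at 35 °C, but two additional days would hardly have made it a developmental study. Blind analysis and the predefined margin are unaffected, so a noisy result still cannot pass for equivalence simply by being nonsignificant.

I find nothing in the inference that depends on the later sessions. Image on day 14 with everything else as planned, and release the two bookings.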